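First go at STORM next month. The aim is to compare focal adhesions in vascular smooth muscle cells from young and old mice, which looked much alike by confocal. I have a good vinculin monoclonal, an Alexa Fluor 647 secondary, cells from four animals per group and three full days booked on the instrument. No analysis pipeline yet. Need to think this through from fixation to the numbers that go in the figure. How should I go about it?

Use day one to optimise, then image both ages, blinded and interleaved, on the other two.

Plate passage-matched cells on fibronectin-coated #1.5H glass. Fix in warm 4% paraformaldehyde for 10 minutes, permeabilise with 0.1% Triton and block with 3% BSA. Titrate antibodies beforehand, stain both ages together, include a secondary-only control and postfix.

Image in TIRF with fresh glucose oxidase/catalase buffer containing 50 to 100 mM MEA, pH 8. Start with 20,000 frames at 20 ms, aiming for eight cells per mouse.

Practise now on public data in ThunderSTORM, correcting drift and merging repeat blinks. Make adhesion width your main outcome, with area and cluster spacing secondary. Also measure vinculin nanocluster area and density using fixed DBSCAN settings, since weaker contraction can loosen packing in platelets while barely changing adhesion length. That's uncertain in smooth muscle, so check with low-dose blebbistatin. Localisation counts aren't molecule counts. Plot cells behind mouse means and test with four per group, which will only reveal large differences.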